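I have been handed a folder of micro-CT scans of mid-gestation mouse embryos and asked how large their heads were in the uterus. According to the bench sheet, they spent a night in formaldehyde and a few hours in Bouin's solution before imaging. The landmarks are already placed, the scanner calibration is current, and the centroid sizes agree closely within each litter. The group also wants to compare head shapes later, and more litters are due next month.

Close agreement tells me little about living size, because every head went through the same fixative. Bouin's can remove 26–27% of linear size, probably by dehydration, so my habitual allowance of 10–20% would leave the heads too small.

For now I will use fresh size ≈ measured size / 0.735. That adds about 36%, whereas adding back 26.5% would undercorrect. Centroid size is the square root of the summed squared distances of the landmarks from their centroid, so it is already linear and I need no cube root. My table will show the measurement, the factor and a rounded estimate.

How far can I trust that factor? It rests on limited two-dimensional evidence for day 10.5 heads, and using it on scans assumes similar shrinkage along every axis. I would not carry it over to ossified skulls. Results are also mixed between labs, so I will check it on next month's litters.

1. I will split each litter across candidate fixatives and count tail somites.
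2. I will photograph each embryo submerged, in one resting position, when fresh, after fixation and after scanning.
3. With identical landmarks throughout, I will divide each step's mean centroid size by the fresh mean. The final fraction becomes my divisor.
4. I will superimpose the landmarks, regress out somite stage and calculate each embryo's Procrustes distance from its fresh configuration.
5. I will reposition and remeasure about ten embryos on separate days to see whether processing effects exceed my error, remembering that a changed resting pose can imitate distortion.

The shape project needs its own decision, since rescaling repairs no deformation. Formaldehyde–glutaraldehyde mixtures cost only about 2–8% in size, yet heads in the 1% glutaraldehyde version can deform when scanned in air. I will start with 4% formaldehyde plus 5% glutaraldehyde overnight, followed by an hour in iodinated contrast agent, and keep uncorrected values from different fixatives apart.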